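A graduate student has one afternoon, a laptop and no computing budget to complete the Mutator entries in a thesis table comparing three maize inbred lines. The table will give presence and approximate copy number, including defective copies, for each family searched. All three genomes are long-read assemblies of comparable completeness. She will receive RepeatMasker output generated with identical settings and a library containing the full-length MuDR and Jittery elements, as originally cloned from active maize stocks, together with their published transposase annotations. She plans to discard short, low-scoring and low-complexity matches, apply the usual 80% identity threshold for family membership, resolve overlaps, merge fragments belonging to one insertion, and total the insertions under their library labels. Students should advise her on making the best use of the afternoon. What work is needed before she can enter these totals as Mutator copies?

A RepeatMasker label is only as trustworthy as the library sequence behind it. With an automatically assembled library, a supposed Mutator entry might contain a piece of another transposon, whose matches would inflate the count. Here the references are MuDR and Jittery, cloned from active stocks and supplied with transposase annotations. Their membership in the Mutator superfamily is secure, so rebuilding that classification with domain searches or trees would add little.

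Next, consider what the genomes contain and what her filters will retain. A family includes intact elements, deletion derivatives and decayed remnants. Deletion derivatives should still match over the sequence they keep, whereas demanding an intact transposase would remove the very defective copies she intends to count. Some nonautonomous Mu elements share only their terminal inverted repeats with MuDR, but at roughly 200 bases these are longer than the customary 80-base minimum. Those that meet the identity threshold can be counted, with their two ends joined during her planned merging.

Very old remnants and distant Mutator families will fall below 80% identity. That would matter for a census of the whole superfamily, but her table reports each family searched, and the threshold is the working definition of membership. MuDR and Jittery are also different enough that confusion between them is unlikely at that threshold, and resolving overlaps prevents one stretch from being counted twice.

Could the comparison among lines mislead? Unequal assembly quality or search settings could create false differences, but these are comparably complete long-read assemblies searched identically. Fragmentation could inflate the totals, but she already merges pieces of one insertion. A few ambiguous cases will probably remain, which is acceptable for approximate copy numbers.

We can be quite confident that no additional analysis is needed. She should spend the afternoon filtering, merging and counting as planned, then enter the totals as approximate copy numbers for the MuDR and Jittery families of Mutator elements.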